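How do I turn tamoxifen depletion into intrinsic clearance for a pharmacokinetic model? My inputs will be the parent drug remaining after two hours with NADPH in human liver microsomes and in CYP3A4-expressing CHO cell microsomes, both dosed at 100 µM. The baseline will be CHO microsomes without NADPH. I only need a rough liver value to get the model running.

**Best answer:** That baseline cannot support even a rough liver clearance. Without NADPH, liver microsomes lose about half the tamoxifen and CHO microsomes lose much less, so the mismatch alone can supply your entire apparent turnover.

Run liver microsomes with and without NADPH together, and calculate percent depletion as 100 × (parent without − parent with) / parent added. Labs use this pairing, although it lacks a direct comparison with shared controls. Until you have those data, report the parent drug recovered and leave the model's clearance field empty.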